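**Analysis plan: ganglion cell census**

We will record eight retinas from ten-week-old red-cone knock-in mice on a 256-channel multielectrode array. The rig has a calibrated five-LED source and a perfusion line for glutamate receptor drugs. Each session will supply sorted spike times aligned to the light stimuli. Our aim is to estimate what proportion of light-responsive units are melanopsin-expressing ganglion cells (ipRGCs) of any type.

Units passing **either** of two tests will count as putative ipRGCs, because the tests find largely separate populations. Synaptic blockade alone catches roughly a third, probably mainly M1.

Before drugs, we will interleave 10 s melanopsin-high and melanopsin-low steps, cone-matched and both rod-saturating. Passing requires greater late or post-step firing to the high spectrum (p < 0.0025) without a comparable onset increase. Under subsequent blockade, passing requires above-baseline firing to 10 s blue steps at the same threshold.

Because findings elsewhere are mixed, we will measure false positives in melanopsin knockouts, as should anyone reusing this plan.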